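Anyone attaching foreign sugars to proteins would assume E. coli K-12 is an empty workshop, since it makes no O-antigen sugar chain of its own. Yet the surviving genes of that pathway can keep most of the protein unmodified, possibly by diverting precursors.

My other reading concerns HepG2 liver cancer cells, which scarcely express the common enzyme NSD1. Silencing it probably accomplishes little, inviting a false conclusion that other enzymes compensate. One host has something unexpected and the other lacks something expected, and both distort the experiment.

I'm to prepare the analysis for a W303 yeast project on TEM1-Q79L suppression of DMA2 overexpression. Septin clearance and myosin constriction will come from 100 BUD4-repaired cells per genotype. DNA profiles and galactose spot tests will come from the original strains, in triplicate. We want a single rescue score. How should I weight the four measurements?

Any weighting assumes that the hosts contribute nothing, although they differ in machinery at the very site we're studying. The originals lack full-length Bud4, much as HepG2 lacks NSD1, while the repaired cells contain something that can interfere, as K-12 does. My score could announce complete rescue by lending one strain's successful division to another strain's movies.

I couldn't have deduced the details, and the mechanism is unknown. Hyperactive Tem1 brings back clearance and proliferation with both alleles, but cytometry shows rescued division only with the native truncation.

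I'll replace the score with a table of clearance, constriction, division and growth for each allele. To fill it, I'll request cytometry and spots on control, defect, suppressor and combined strains in both backgrounds, plus movies of the truncated defect and combined strains.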